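A red tint in the water extract of a dried blood spot means that protein has come off the card. I've been reading that the metabolite NAD+ can increase in such extracts even while frozen, probably because enzymes survive drying. A deficient patient could then look normal.

Mouse blood has a related problem. Within a couple of hours on ice, its plasma can lose most of its arginine and gain ornithine, probably through the enzyme arginase. Tubes are affected unevenly, so no fixed correction is reliable.

Both measurements end up describing the storage as much as the source.

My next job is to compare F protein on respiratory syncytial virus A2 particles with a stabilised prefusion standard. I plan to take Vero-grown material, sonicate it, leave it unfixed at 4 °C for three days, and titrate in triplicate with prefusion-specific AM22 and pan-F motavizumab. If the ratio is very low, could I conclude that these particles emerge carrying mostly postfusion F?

My refrigerator is their ice bucket, with prefusion F declining like arginine and postfusion F building up like ornithine. I'd be blaming the virus for my own handling. Removing enzymes won't help me, though, because F refolds unaided.

Sonication can leave little prefusion F, and three days at 4 °C removes almost all of it, however native "unfixed" sounds. I'll sample harvest times from about 60 hours, scrape and clarify cold without sonicating, and measure immediately. Anything I must keep gets fixed fresh, since fixation can't reverse refolding. I'll test formaldehyde around 0.05%, for 12–24 hours at room temperature, and require both a high ratio and retained motavizumab binding.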